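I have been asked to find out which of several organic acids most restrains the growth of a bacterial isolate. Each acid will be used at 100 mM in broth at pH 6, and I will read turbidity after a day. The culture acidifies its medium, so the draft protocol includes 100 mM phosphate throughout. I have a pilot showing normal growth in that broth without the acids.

The pilot only tells me what phosphate does alone. A harmless buffer can greatly strengthen an acid's inhibition, or turn mild stimulation into suppression, so my ranking could depend on the phosphate.

I will therefore run every acid, and acid-free broth, at 0, 10, 50 and 100 mM phosphate, with three independent cultures and uninoculated blanks. I will adjust each finished medium to pH 6 and measure pH before inoculation and after growth.

After subtracting blanks, I will divide each turbidity by the acid-free value at the same phosphate level. A shifting ratio suggests an interaction, which I can test by fitting turbidity against acid, buffer and acid × buffer.

Should I equalize sodium too? No, because that would raise ionic strength, a possible cause, without equalizing it. Separate sodium chloride controls matching each acid's ionic strength are more useful.

I will keep the weakest buffer that limits drift to 0.2–0.3 units and check that neighboring levels agree. Otherwise, I will report each level with its final pH. The evidence is too narrow to assume any concentration is safe.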